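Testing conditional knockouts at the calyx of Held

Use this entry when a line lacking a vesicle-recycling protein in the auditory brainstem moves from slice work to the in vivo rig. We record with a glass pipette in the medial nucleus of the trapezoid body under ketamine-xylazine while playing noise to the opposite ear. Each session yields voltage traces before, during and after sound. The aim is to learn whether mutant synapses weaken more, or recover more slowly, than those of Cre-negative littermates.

1. Put both the Cre driver and the floxed allele on pure C57BL/6J. This decision matters most. Although 129S2 × C57BL/6J hybrids retain hearing longer, their spontaneous firing is about twice as fast and sound depresses their synapses very little. They are probably tonically depressed, which leaves little change or recovery to measure. Reserve them for work on transmission failures or recovery from action potential depression.

2. Record between 30 and 60 days, after checking auditory brainstem responses, because C57BL/6J mice lose high-frequency hearing as they age.

3. Obtain a spontaneous rate for every cell. Base animal numbers on the third to a half that fire below 20 Hz, since these have most room to depress.

4. Deliver broadband noise for 400 ms at 80 dB SPL to hold firing near 150 Hz. Add a second burst after 40–1280 ms to sample recovery, and allow 4 s per sweep.

5. Quantify the extracellular EPSP by its maximum rising slope, because its peak overlaps the spike. Normalize the mean of the first burst's last 50 ms to the pre-sound baseline.

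6. Inspect the earliest controls before expanding the colony. Expect quiet cells to lose about 40% of their strength, and control recovery to have a time constant of roughly 200 ms. If responses stay flat, examine spontaneous rates first.

7. Display normalized strength against spontaneous rate, and test genotypes below and above 20 Hz separately. Fast cells sit near a ratio of one and shrink any pooled difference.

8. Verify that genotypes fire at similar rates both in silence and during noise, because either rate can shift the ratio without any change in vesicle recycling.

9. Pilot any other strain, age or anesthetic by measuring firing and depression together. Our strain preference rests on few mice and a single cross, and its mechanism remains an inference.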